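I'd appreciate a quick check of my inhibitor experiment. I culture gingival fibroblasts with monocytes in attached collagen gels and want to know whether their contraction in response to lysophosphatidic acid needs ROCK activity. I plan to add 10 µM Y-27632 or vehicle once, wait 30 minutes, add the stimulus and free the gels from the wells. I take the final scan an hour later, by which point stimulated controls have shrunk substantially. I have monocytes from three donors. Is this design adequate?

Yes, your single pretreatment suits this question. Addition time needs its own comparison when contraction emerges after days of signaling between fibroblasts and monocytes, because a dose at casting may not cover a pathway that matters later. Your response is triggered half an hour after dosing and measured within the next hour. There is no long lag for the dose to span, so go ahead as planned.

For each donor, set up triplicates with and without the stimulus, each with inhibitor or matched vehicle. The unstimulated wells show how much shrinkage comes from release alone. Scan before treatment, keep the inhibitor in the medium throughout, and free the gels in a consistent order so that each gets the same 60 minutes.

Express contraction as 100 × (starting area − final area) / starting area. Subtract the corresponding unstimulated value, then compare inhibitor with vehicle using paired donor means. Check viability as you normally would. A smaller stimulus-induced contraction in healthy treated gels would support a role for ROCK in this response.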